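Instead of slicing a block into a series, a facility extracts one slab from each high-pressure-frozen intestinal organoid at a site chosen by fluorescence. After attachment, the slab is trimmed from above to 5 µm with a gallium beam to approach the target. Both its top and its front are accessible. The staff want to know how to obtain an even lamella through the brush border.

Start from the way an ion beam cuts. Irregularities where it enters alter the local milling rate and leave streaks downstream. Each cut therefore needs a protected entry surface.

During thinning, that surface is the front. Platinum deposited on a rough front contains gaps, so the front must be polished before coating.

Polishing is also a cut, however, and its entry surface is the top. Trimming has left this slab's top as bare as that of a serial section. Its texture can thus pass into the front, then the coating, and finally the lamella. A gentler current does not break this chain.

These dependencies fix the order. First cap the top with organometallic platinum for roughly 20 seconds. Then polish the front through the cap at 1 nA, with the grid perpendicular to the beam. Finally, coat the front for roughly 60 seconds at the milling angle, and thin.

The mechanism is inferred, and not every lab sees a benefit. Use a spare slab to confirm that the polished front is smooth and the final platinum band is continuous.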